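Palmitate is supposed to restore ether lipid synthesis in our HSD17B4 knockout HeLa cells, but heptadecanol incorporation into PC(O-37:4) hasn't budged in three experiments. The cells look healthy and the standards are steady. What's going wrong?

Probably just the readout. In these cells, palmitate can restore ether PE synthesis while ether PC stays flat. Why is unsettled, but extra palmitoyl diacyl PC may displace other PC species.

Measure PE(O-39:7), probably P-17:0/22:6, in your existing extracts. Normalize to a PE standard and protein, then subtract unlabeled background. Rescue means the knockout's own signal rises toward parental levels. Report PC separately.

If PE stays flat too, run both lines with and without label and palmitate:

- If a peak is similar without heptadecanol, you may be integrating background. PC(O-37:4) shares m/z 782.6 to 184.1 with abundant PC(36:4), but elutes later on C18.
- If both lines incorporate equally without palmitate, there's no deficit to rescue. Confirm the knockout and try delipidated serum.
- Expect palmitate to lower parental PC labeling. If PE also drops sharply, titrate 10 to 100 µM, complexed to BSA.

If only the knockout stays low across several labeled PE species, try alkylglycerol, which bypasses the peroxisome. Recovery of its products would suggest a peroxisomal block that palmitate isn't fixing.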